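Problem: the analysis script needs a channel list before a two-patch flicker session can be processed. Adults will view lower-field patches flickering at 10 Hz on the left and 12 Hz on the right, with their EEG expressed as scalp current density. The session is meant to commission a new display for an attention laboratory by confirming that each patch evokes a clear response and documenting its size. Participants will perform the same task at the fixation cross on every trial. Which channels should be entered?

Tagged responses arise because visual cortex follows the rhythm of a flickering stimulus. A patch on one side mainly drives the opposite hemisphere, producing a narrow spectral peak that is strongest over the contralateral posterior scalp.

Choosing those strongest channels causes trouble when the aim is to discover whether and where spatial attention changes the response. With this display and scalp current density, the attention-related increase appears ipsilaterally, so peak channels can miss it even when selected from pooled conditions. That question calls for a whole-scalp cluster-based permutation test of attended against unattended trials.

In this session, however, the task stays at fixation throughout. There is no attention contrast to locate, and the aim is to find and describe the response itself. Contralateral peak channels suit that job, whatever causes the displaced effect in cued experiments.

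1. Repair or remove bad channels and reject epochs containing blinks or eye movements before computing scalp current density.
2. Discard the initial onset response and keep windows aligned to the flicker. Four seconds holds whole cycles of both tags and gives bins 0.25 Hz apart.
3. Average the epochs and take the Fourier transform to obtain evoked power. Calculate inter-trial coherence from the phases of the individual epochs.
4. Map each frequency. Look for a right posterior maximum at 10 Hz and a left posterior maximum at 12 Hz.
5. Select a fixed number of channels at each maximum using half the epochs, and measure the response in the other half, so that selection does not inflate its size.
6. Report power, coherence and the ratio of power at the tag to the mean of nearby bins. If a response is missing, check the display timing with a photodiode.

Enter the strongest right posterior channels for the left patch and the strongest left posterior channels for the right patch, and proceed with commissioning.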